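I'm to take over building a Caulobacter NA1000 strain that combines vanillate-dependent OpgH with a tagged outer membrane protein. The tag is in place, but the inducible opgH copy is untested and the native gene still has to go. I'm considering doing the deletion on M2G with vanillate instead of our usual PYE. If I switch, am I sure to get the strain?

No, although M2G is the right place to start. On PYE I could recover nothing, even for a strain that would grow well there once made. M2G can yield OpgH strains that PYE doesn't, but nobody has put a number on that advantage. It also can't rescue a faulty complementing copy, since depletion kills on both media, and mine is untested. I'll sequence that copy, then build on M2G at 30°C with 0.5 mM vanillate, allowing extra time and running a neutral deletion alongside. If only the control comes through, I'll check complementation and construct toxicity.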